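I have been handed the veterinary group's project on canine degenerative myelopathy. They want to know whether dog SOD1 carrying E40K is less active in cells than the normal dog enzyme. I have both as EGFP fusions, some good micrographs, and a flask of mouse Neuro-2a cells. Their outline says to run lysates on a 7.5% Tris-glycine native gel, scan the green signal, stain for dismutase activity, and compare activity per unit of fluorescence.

My first question is what else will clear the stain. Neuro-2a cells make mouse SOD1, and on this gel, human SOD1-EGFP runs too close to it for accurate densitometry. The green scan would never warn me, because the mouse enzyme is not fluorescent. I would simply credit its activity to my fusion, flattering whichever construct is weaker.

I will therefore reclone both inserts with tdTomato, which separates the human fusion well enough to quantify. The EGFP versions can stay in use for microscopy and denaturing immunoblots.

That tag preference rests on qualitative evidence from one cell line and gel system, and dog SOD1 may migrate differently. My pilot needs untransfected cells and an inactive fusion beside the two dog constructs. Neither control should clear the stain where the fusions run. If either does, I will change the gel percentage or run length.

Then I can choose a loading where both signals are linear, divide background-subtracted fusion clearing by matching fluorescence, and normalize E40K to the normal dog fusion on that gel, leaving out the host band.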